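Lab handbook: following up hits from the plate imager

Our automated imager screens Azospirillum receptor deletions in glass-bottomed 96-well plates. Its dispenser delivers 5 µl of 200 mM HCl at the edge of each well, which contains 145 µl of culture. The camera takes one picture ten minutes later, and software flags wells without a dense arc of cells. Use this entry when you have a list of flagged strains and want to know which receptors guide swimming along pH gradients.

1. Calculate the mixed dose as stock concentration × added volume / total volume, here 6.7 mM. Titrate fresh and spent medium to that dose. The dispenser can acidify the whole well, so a strain without an arc may still navigate normally. Complementation, salt and buffer controls cannot separate gradient from background.

2. Move to a microscope with a microinjection needle. Deliver 25–100 mM HCl at about 0.4 pl/min into 270 µl, adjusting pressure so cells are not pushed. This is the essential change, because it sustains a gradient without altering bulk pH.

3. Film at 30 frames per second from five seconds before insertion until 10–30 seconds afterward, to capture immediate escape. Expect wild type to clear in about ten seconds. A motile, nonchemotactic control should remain uniform, which rules out displacement by flow.

4. Subtract background, project 0.2-second blocks and count elongated tracks, thereby excluding stuck cells. Plot 100 × count / mean count before insertion. With at least three movies per strain, test the strain-by-time interaction by repeated-measures ANOVA.

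5. Test single and combined deletions, including unflagged candidates, because overlapping receptors can hide each other's loss. Faster escape suggests a modulating role.

6. Add a known attractant, absent from the medium, to the needle. Acid-sensing cells should gather outside a clear zone, while specifically acid-blind cells reach the tip, showing that they can still steer.

7. Dilute the acid to compare thresholds at a fixed clearance radius, such as 60 µm. Cells encounter less than the needle concentration. Try other acids and concentrated buffers above and below the medium's pH, since attraction to base may need different receptors.

8. Record imager-only hits as required for arc formation, with gradient sensing unresolved. The two assays are known to disagree in one species, with acidification the likely but unproven cause, so compare them in ours. Even lost escape does not prove proton binding.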